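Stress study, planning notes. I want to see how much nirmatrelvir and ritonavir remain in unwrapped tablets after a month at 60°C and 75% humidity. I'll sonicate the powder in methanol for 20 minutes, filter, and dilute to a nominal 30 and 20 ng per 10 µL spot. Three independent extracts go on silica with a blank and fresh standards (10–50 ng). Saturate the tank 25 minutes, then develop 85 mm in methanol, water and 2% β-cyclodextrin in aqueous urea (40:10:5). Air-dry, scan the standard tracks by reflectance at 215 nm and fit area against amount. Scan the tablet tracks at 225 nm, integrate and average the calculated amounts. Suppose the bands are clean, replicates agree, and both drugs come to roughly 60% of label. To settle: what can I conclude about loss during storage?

I'll follow the drug molecules through. They spend a month hot and damp, so hydrolysis or other degradation is plausible, particularly for ritonavir with its carbamate and urea groups. The tablet matrix may also cake, and ritonavir may crystallise. Could that hide 40% from extraction? I doubt it, since both drugs dissolve well in methanol and the tablets are powdered and sonicated. Once on the plate, sample and standard molecules experience the same silica, solvent and drying.

Under the scanner, though, their treatment differs. The standards receive 215 nm light and the tablet bands receive 225 nm light. Peak area depends on how strongly a molecule absorbs at the chosen wavelength, so I can't use one calibration for the other. Nirmatrelvir absorbs mainly through its amides, whose absorption falls steeply over this interval. Ritonavir has phenyl and thiazole groups, but I expect it too to absorb less at 225 nm than at 215 nm. A completely intact 30 or 20 ng spot would therefore read low, plausibly by tens of percent or more, which is enough to account for the whole apparent loss.

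Clean bands and agreeing extracts don't reassure me, because every tablet track carries the same bias. Nor does the shared 60% identify the cause, since each drug could have a different mixture of real loss and reduced response.

So I can't conclude that 40% was lost, or that the tablets were stable. I'd rescan standards and samples together at 215 nm, using a fresh plate if this one has aged, and expect the calculated contents to rise. Scanning the standards at 225 nm would also show the size of the error directly. I'd then run unstressed tablets from the same lot alongside, and attribute to storage only the shortfall that remains against them at a matched wavelength.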